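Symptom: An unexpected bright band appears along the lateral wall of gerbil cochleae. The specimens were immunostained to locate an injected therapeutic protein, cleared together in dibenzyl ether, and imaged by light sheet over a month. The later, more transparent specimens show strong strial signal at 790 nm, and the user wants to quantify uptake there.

Likely cause: The band may reflect storage. In mouse cochleae, one to two weeks in dibenzyl ether produces nonspecific strial fluorescence, chiefly at 790 nm but also at 647 nm, that can dominate genuine staining. Dye lifetime is therefore no guide to shelf life.

Remedy: Do not score uptake from the late images. Repeat with batches imaged within a week of clearing, or clear in ethyl cinnamate if the target remains detectable through the pigment. Incubate without rocking to protect the organ of Corti.

Check: Gerbil timings are not established. Image no-primary controls at increasing storage times, and set your cutoff before their striae brighten.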